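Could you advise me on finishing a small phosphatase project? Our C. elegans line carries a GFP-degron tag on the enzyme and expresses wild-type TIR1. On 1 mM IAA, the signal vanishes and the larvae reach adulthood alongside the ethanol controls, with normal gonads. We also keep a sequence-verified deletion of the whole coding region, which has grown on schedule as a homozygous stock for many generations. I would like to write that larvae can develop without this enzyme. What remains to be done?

You can go ahead and write it. I would hesitate if the claim rested on the IAA plates alone. Degradation can leave enough invisible protein to do the job, and IAA and K-NAA sometimes give different phenotypes even when both clear the GFP. In that position, you would need to try each at 4 mM against its own control.

Your homozygous deletion removes that concern. Those animals cannot make the phosphatase, and after many generations they have no maternal supply either. A null allele is what I would ask for to confirm an important degron negative, so a second auxin would add nothing to this claim.

My plan would be to lead with the deletion. Describe how it was verified, and show its developmental timing beside that of wild-type worms raised at the same temperature. Then present the IAA experiment as supporting evidence, with its dose, ethanol control and images. Finally, state that the phosphatase is not required for larval development under your culture conditions, leaving other possible functions open.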